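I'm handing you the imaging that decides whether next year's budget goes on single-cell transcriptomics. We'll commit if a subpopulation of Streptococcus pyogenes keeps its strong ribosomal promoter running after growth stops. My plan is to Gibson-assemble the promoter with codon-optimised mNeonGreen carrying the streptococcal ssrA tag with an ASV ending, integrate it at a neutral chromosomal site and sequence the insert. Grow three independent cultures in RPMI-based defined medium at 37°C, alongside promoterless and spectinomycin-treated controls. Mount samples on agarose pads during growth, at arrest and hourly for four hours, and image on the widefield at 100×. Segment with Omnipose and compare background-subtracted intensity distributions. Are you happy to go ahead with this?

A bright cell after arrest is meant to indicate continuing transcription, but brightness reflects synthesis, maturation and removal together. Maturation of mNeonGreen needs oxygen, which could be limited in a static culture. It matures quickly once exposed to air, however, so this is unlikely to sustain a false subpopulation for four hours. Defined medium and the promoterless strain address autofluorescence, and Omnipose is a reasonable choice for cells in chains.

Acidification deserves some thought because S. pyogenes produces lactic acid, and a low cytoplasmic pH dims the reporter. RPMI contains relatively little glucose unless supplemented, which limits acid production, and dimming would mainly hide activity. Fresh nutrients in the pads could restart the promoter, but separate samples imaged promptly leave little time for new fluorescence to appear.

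That leaves the tag, which has to meet two demands. It must clear enough protein within four hours to reveal shutdown, while sparing enough for one gene copy to be seen in one small cell. The plan assumes that ASV strikes this balance in streptococci without testing it. Too little signal would hide a real subpopulation and produce a false decision against the spending.

General principles do not say where the balance falls, and ASV would seem a sensible guess. The few measurements made in this organism suggest otherwise: ASV-tagged chromosomal mNeonGreen is close to invisible by widefield, even from a strong promoter. Why it is so dim is unclear. The milder LDD ending costs little brightness and still loses around half its signal in a few hours, which suits this window.

I would use LDD instead, verifying in a quick image that growing cells stand well above the promoterless control. Then give half of each culture spectinomycin at arrest and compare the distributions. Cells that shut down should dim rather than go dark, so only brightness exceeding the treated sample should count as continued expression.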